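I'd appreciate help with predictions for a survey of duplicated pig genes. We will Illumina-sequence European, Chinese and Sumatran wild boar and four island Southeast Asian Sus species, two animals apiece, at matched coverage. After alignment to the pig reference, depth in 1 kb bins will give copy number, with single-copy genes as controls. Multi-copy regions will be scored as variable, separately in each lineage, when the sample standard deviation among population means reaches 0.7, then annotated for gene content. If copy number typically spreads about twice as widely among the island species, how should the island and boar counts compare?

You are applying one cutoff to four island populations but only three boar populations, and a standard deviation from fewer values is noisier and runs slightly lower. For roughly normal variation, however, it averages about 89% of the true spread with three values and 92% with four. That gap is far too small to rival a twofold difference in spread.

You should therefore find clearly more variable regions among the island species, though the count need not double, because it depends on where regions sit relative to 0.7. As rough estimates, a region with a true standard deviation of 0.5 copies in boar and 1.0 in the island species would pass about 15% and 70% of the time, respectively. At 1.0 and 2.0 copies, it would pass about 60% and 95% of the time.

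Expect a severalfold island excess if most duplications vary modestly, and a smaller one if many already vary strongly in boar. Most regions on the boar list, and their genes, should also appear on the island list.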